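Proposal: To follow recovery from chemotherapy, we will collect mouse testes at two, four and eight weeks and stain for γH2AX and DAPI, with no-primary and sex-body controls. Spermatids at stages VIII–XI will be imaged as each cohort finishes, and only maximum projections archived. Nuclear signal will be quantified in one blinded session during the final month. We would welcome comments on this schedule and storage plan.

Review: This schedule discards depth information before anyone has established where the signal lies. Once an image is flattened, a stained object above the target is indistinguishable from staining within it, and later analysis cannot separate them.

In spermatids, projection lays the acrosome over the chromatin. Acrosomal label would be archived as DNA damage, and cohort differences in staging or acrosome shape could suggest lingering injury or conceal it. By the final month you could not investigate without staining and imaging again.

The specific risk is that anti-γH2AX may bind the developing acrosome. Support for this is weak, and reports on round spermatids are inconsistent, but the listed controls leave it open. Cross-reactive signal disappears along with the primary, and sex bodies stain regardless.

Please schedule a survey of normal testis before the first collection, using peanut agglutinin at about 5 µg/mL, single-stain controls and confocal planes about 0.3 µm apart. If γH2AX follows the acrosome at any stage, include the lectin in every cohort and subtract its mask, enlarged by measured blur, at those stages only. Do not dismiss all staining in elongating heads, which carry genuine γH2AX at roughly steps 9–12 and need matching by step. Budget storage for full stacks, so that you can score individual planes and compare masked with unmasked results.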